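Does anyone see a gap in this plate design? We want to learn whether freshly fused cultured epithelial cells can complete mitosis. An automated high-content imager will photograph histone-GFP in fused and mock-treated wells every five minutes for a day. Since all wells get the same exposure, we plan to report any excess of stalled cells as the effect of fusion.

Best answer: Every division rate taken from a movie reflects both the treatment and the cells' response to being filmed. Equal exposure removes the second contribution only if fused and mock-treated cells respond to it equally.

There is a concrete reason to care. When mouse germinal-vesicle oocytes receive a metaphase II spindle-chromosome complex, most never start anaphase under confocal time-lapse, whereas the transfer produces no such block without imaging. That doesn't establish the same behavior in epithelial cells on a plate imager, but it gives you a first check.

Prepare a duplicate plate with the same reporter and both treatments, and leave it in the incubator. Fix the two plates together at the end, then apply the same endpoint measure of completed division to each. Repeat with independent fusions, and be particularly wary if the filmed mock wells also divide sluggishly.

Report the fused-versus-mock deficit on the duplicate plate as the effect of fusion, and describe any stall found only on the filmed plate as imaging-dependent.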